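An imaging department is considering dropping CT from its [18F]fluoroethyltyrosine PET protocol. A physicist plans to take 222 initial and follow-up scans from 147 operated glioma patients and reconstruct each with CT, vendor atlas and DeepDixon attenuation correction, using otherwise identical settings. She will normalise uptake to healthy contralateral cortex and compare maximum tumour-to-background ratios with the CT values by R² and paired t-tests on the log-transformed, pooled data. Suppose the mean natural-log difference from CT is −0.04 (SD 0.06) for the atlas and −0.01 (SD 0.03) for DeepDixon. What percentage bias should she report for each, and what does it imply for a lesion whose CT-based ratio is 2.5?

A difference between natural logs is the log of a ratio, so percentage bias is 100 × (exp(mean difference) − 1). The 95% limits of agreement come from back-transforming the mean ± 1.96 SD.

For the atlas, she should report a bias of −3.9%, with limits of about −15% to +8%. A lesion at 2.5 on CT-based correction would typically read 2.40, with most readings between 2.14 and 2.70. For DeepDixon, the bias is −1.0%, with limits of about −7% to +5%, giving 2.48 and a range of roughly 2.33 to 2.63.

Do the repeat scans undermine this? They mainly affect standard errors, and there are only about 1.5 scans per patient. Even counting just 147 independent observations widens those errors by roughly a quarter, leaving the biases about eight and four standard errors from zero. The estimates and limits are essentially unaffected.

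Both methods read slightly low, and the lesion remains clearly above background with either. DeepDixon is the closer substitute for CT, with a quarter of the bias and half the scatter.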